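Dear student,

A tumour biologist naturally assumes that plasmid which passes an endotoxin test is simply DNA. When it slows tumours, the sequence gets the blame. Yet a detergent wash largely removes that activity, probably by removing an undetected bacterial contaminant.

Botanists place similar trust in premixed growth medium, which can contain citrate that the standard formula lacks. Seedlings then accumulate less iron. In each field, something extra arrives with the purchase.

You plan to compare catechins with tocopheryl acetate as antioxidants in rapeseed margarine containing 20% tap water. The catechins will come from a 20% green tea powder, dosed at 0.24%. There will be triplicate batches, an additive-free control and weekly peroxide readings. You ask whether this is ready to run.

You too are letting a commercial mixture represent a defined substance, so its other contents will be scored under that substance's name. The undeclared four fifths of your powder is the counterpart of the contaminant or the citrate. If it shifts pH, it alters metal solubility and catechin stability, and could tilt your ranking either way.

Green tea extract can indeed be much more acidic than catechins alone, possibly through deliberate acidification. Going by one product, expect about pH 4.3 while your other recipes stay near 7.8. First measure your powder at 12 g/L in your tap water. If the pH drops, follow the botanist's remedy of testing the extra factor separately: add an extract-free control acidified to the same pH, and then start.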